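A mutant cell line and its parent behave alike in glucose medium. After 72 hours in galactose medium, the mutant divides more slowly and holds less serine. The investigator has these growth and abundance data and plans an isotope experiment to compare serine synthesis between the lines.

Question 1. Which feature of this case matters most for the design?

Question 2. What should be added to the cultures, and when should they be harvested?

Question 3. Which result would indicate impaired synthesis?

Answer 1. The defect develops over days on galactose, so it can survive minutes of glucose. That helps, because galactose enters glycolysis slowly and glutamine labels the precursor, 3-phosphoglycerate, poorly.

Answer 2. Spike concentrated [U-¹³C₆]glucose into the existing galactose medium without washing. Extract separate wells after 10 and 30 minutes.

Answer 3. Both lines should show substantial, similar M+3 fractions in 3-phosphoglycerate, with lower phosphoserine and serine fractions in the mutant. Validation is limited and rapid rescue by glucose could hide a block, so check pool sizes in unpulsed cultures.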